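Freshly dissected Arabidopsis embryos can all die when placed straight onto yucasin, an inhibitor of auxin hormone synthesis. Nobody knows why. Their failure to generate new embryos then looks like an absolute need for the hormone, although waiting one day before treatment lets them survive.

In mouse brain, a vector expressing a toxic protein can destroy a nerve pathway, and the protein then appears in downstream cells. This looks like protein transfer, but may reflect vector escaping from degenerating endings. In each case, a treatment exceeds what the tissue tolerates, and breakdown is read as specific biology.

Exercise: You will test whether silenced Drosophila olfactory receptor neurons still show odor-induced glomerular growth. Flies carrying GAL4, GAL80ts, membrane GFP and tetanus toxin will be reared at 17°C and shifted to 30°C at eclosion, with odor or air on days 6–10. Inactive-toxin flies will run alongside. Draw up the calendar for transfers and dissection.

Solution: Before fixing dates, notice that vulnerable tissue receives a heavy, lengthy exposure, whose toll could be mistaken for its intended action. Newly emerged flies match the fresh embryos, and toxin-filled axons match the degenerating pathway. Damage would probably conceal growth, making transmission seem necessary.

Tetanus toxin can harm these axons, and both young age and high expression make it worse. The plant's one-day wait does not carry over: flies need a longer delay, along with cooler, shorter induction.

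Keep both genotypes at 17°C until about day 8. Move them to 27.5°C, give odor or air on days 8–12, and dissect on day 12. Because injury may persist and silencing may be partial, book an earlier pilot to score axon beading blind and image projection neuron responses.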